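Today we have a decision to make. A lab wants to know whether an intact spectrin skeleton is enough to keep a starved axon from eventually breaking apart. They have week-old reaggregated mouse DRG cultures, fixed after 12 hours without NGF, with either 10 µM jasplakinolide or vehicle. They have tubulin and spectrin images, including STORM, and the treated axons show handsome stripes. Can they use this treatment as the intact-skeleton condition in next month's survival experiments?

Their whole argument depends on the word "intact," which requires spectrin to be both present and ordered. Twelve hours without NGF scrambles spectrin while leaving its coverage alone. This dose of drug keeps the stripes in most places but leaves some stretches bare. If you score only the stripes, you miss the holes. If you average everything together, you mistake holes for scrambling. And if those axons later break, you might wrongly conclude that a complete skeleton could not save them.

So begin with four groups: drug and vehicle, each with and without NGF, all exposed for equally long.

Next, hide the spectrin channel and pick axons from βIII-tubulin. Take unbundled ones thinner than 700 nm, from about 3 mm past the cell bodies to 40 µm short of the tip. Why so far out? Proximal axons seem poorly periodic even in health. The evidence there is slim, so check your healthy controls.

Now ask whether spectrin is present. Binarize both widefield channels, reduce tubulin to unbroken centerlines, align the channels, and disregard spectrin outside the axons. Occupancy is spectrin-positive centerline length over total centerline length. Set a single threshold from background, then vary it to see that the groups keep their ranking. At every gap, tubulin must be continuous and in focus.

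Then ask whether spectrin is ordered. Put the STORM localizations into 10 nm bins along the axon, autocorrelate adjacent 1,900 nm pieces, and average each axon's curves. Amplitude is the peak near 190 nm minus the trough near 95 nm. Say what you did with empty pieces, and see whether including them alters your answer.

Finally, read the numbers together. Low amplitude with normal occupancy means disassembly in place. Normal amplitude with low occupancy means patchy preservation, and the lab cannot call that intact.

We know these gaps from one culture system at one dose, and their mechanism is unknown, so the drug-only group must supply their extent. Could 1 µM work? It can block withdrawal-induced c-Jun phosphorylation, but whether it avoids gaps is unsettled. Titrate against both measures, and do it at this early stage, before proteolysis and fragmentation make holes of their own.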